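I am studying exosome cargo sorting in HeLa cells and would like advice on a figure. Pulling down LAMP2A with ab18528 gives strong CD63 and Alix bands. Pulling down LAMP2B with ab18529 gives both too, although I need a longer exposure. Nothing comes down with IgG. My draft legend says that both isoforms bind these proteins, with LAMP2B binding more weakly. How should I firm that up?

Hold that legend, because ab18529 can also capture substantial LAMP2A, whose partners could account for both faint bands. IgG cannot expose this. Run your leftover ab18529 eluate and probe it with ab18528 to see whether your lot does so. If LAMP2A is there, knock out exon 9A, confirm that LAMP2B, CD63 and Alix are still in the input, and redo the pulldown. Assign either protein to LAMP2B only if its band survives that knockout and is absent from a LAMP2B-knockout pulldown. Until then, LAMP2B binding is neither established nor excluded.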